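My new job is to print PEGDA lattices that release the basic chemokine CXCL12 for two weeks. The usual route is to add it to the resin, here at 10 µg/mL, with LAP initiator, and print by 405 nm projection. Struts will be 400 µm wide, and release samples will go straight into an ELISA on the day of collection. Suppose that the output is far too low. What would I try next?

Decay in stored samples would be the obvious suspect, but mine will be assayed fresh. What remains is that a scarce molecule has to sit through fabrication, surrounded by reactive intermediates. If those can destroy only so much cargo, percentage recovery will look excellent at high loading and collapse at low loading.

Dilute IL-4 and TGF-β1 almost vanish from Irgacure-cured PEGDA, probably through radical attack or grafting, while concentrated lysozyme gets out. My printer also makes radicals, so I suspect the same for CXCL12, though a different initiator and exposure might be kinder. I could waste weeks thinning struts to free protein that is no longer intact.

I will first give 10 µg/mL CXCL12 the printer's light dose with and without LAP. Losing the signal only with LAP would implicate the cure, although keeping it would not exclude grafting. Alongside that, I will print protein-free lattices containing 5% sulfopropyl acrylate, wash for five days, sterilise, rinse, and soak them in five volumes of 2 µg/mL chemokine for 24 hours at 37 °C. The anionic network ought to slow a basic protein, but weeks of release are established only for IL-4, so I will measure uptake and follow the full fortnight.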